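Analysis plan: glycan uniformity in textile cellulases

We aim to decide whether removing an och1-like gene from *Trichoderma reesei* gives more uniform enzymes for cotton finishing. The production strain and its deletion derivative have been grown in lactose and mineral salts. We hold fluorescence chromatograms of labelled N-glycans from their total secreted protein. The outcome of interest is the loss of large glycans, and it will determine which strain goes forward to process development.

All existing samples come from a single defined medium, in which the gene may be silent. Matching chromatograms would then say nothing about other feeds. This is a real risk, since *Aspergillus fumigatus* produces Och1-dependent glycans in Sabouraud broth and none detectably in minimal medium. The inducing ingredient is unknown, and the pattern may not transfer to *Trichoderma*.

1. Before selecting a strain, we will culture both side by side in mineral medium, Sabouraud broth and the intended production feed.
2. Each medium will come from one batch, with an uninoculated portion taken through the entire preparation.
3. A deletion strain carrying a constitutively expressed copy will serve as the positive control, although it may overstate natural levels.
4. We will run Man5GlcNAc2 to Man9GlcNAc2 standards and read well past Man9.
5. A parental peak will count as gene-dependent if mutant and blank lack it and complementation restores it. Mass spectrometry and mannosidase digestion will test its identity.

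Should only the positive control have additional peaks, we will infer an active enzyme and screen further media. Should all strains agree, we will examine expression and possible redundancy.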